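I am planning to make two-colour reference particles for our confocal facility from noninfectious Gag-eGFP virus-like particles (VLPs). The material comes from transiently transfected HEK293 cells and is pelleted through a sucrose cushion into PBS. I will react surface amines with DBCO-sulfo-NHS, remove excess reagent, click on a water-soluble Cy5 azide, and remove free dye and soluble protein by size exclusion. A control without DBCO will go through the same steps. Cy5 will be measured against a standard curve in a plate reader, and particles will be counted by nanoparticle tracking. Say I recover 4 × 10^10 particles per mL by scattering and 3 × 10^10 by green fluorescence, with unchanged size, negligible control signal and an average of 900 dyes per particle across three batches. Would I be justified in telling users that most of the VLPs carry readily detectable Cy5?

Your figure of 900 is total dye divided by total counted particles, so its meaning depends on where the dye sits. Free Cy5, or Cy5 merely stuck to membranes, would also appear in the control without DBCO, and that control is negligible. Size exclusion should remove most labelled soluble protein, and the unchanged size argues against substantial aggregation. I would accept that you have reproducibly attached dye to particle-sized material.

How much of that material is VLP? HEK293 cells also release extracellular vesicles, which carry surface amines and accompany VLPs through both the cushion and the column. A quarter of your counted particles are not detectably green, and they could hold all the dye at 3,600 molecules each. That is only four times your average, and the plate reader would give the same total as if every particle carried 900. To prefer even sharing, I would need to know that both surfaces offer similar numbers of amines. The sulfonated reagent cannot readily reach Gag inside the envelope, so it depends on whatever each particle displays outside, and none of your measurements compares the two.

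How uneven the sharing gets cannot be calculated from these facts. The little experimental evidence available for HEK293 Gag particles indicates that it can be extreme, with bright vesicles and only a few percent of VLPs visibly labelled by confocal microscopy. Different surface proteins are the suspected reason, though that is unproven.

Do not tell users that most VLPs carry Cy5 on this evidence. Put a sparse layer on a coverslip, pick several hundred spots by green fluorescence alone, and score their Cy5 against the control lacking DBCO. Count a red peak as a partner only if it lies within about 200 nm, so that a neighbouring vesicle is not credited to a VLP. Unless a clear majority pass, your reference particles will need another labelling route.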